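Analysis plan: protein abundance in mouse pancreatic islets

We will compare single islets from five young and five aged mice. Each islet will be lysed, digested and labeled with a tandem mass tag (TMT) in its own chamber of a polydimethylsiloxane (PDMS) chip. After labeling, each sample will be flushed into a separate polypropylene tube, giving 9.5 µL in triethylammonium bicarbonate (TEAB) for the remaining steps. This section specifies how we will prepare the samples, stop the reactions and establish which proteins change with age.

The usual first choice is to quench with hydroxylamine for 15 minutes and then acidify, and we will do exactly that. This sequence can produce bubbles and darkened channels when performed inside PDMS, where an hour with Tris is the better quench. Our samples are already in polypropylene when they meet the quencher and acid, so the standard procedure applies.

1. We will coat the channels with 0.01% dodecyl maltoside for one hour, rinse and dry. We will avoid albumin coatings because their amines compete for TMT.
2. We will digest without protease inhibitors, which can hinder cleavage in a one-pot preparation.
3. We will label for one hour with TMT prepared immediately beforehand in 10% acetonitrile and 100 mM TEAB. Neat acetonitrile would escape through the chip walls.
4. Once the samples are in their tubes, we will add 5% hydroxylamine to reach 0.25%. The addition equals current volume × target concentration / (stock concentration − target concentration), so each tube receives 9.5 × 0.25 / 4.75 = 0.5 µL. We will mix and wait 15 minutes at room temperature.
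5. We will add 10 µL of 10% formic acid to each tube to reach 5%.
6. We will then pool the samples, desalt on C18 and acquire spectra. Pooling follows quenching so that leftover tag cannot label another mouse's peptides.

A spare reaction will receive unlabeled test peptide after quenching and before acidification. If that peptide acquires tags, we will increase the quench time or concentration. We will also search with TMT as a variable modification and report fully labeled matches separately, since counting any tagged match overstates completeness.

Finally, we will normalize reporter intensities and compare log protein abundances between ages, treating each mouse as one replicate and controlling the false discovery rate.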